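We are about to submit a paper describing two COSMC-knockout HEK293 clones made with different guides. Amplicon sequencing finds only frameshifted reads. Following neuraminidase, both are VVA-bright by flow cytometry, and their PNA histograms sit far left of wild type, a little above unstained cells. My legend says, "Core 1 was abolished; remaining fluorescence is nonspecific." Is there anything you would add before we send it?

Change the legend to "Core 1 was strongly reduced; faint staining may reflect COSMC2-supported synthesis." COSMC2, a supposed pseudogene, apparently provides weak chaperone activity for C1GALT1, so clean frameshifts establish neither of your claims. To say more, follow this plan.

1. Make a C1GALT1 knockout in the parental line. This matters most, since unstained cells cannot reveal PNA binding to other glycans.
2. Repeat neuraminidase and both stains on all lines together, with no-lectin and sugar-competition tubes and settings that resolve dim cells.
3. Taking the synthase knockout as background, report (clone − background) / (wild type − background) as relative PNA binding.
4. Check the histograms. Rare bright events suggest admixture, while a uniform shift above that background probably represents Core 1.
5. Knock out COSMC2 in both clones with gene-specific guides and primers. If it is responsible, the shift should vanish and return at least partly upon re-expression.

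The mechanism has only lectin evidence behind it, and actual amounts would require mass spectrometry. Base any conclusion requiring absence on verified synthase or double knockouts.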